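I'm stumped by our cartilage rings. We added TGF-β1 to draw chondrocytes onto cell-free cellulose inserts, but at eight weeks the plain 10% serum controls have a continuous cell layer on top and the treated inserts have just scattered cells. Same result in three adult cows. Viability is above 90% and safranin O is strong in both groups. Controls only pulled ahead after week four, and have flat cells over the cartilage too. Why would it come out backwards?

Most likely the TGF-β1 kept the chondrocytes at home, and your controls look better because they are eroding. Over weeks in culture, cartilage can shed its thin surface layer, the lamina splendens, and cells emerge, flatten and multiply across whatever is adjacent. TGF-β1 tends to oppose this by supporting matrix synthesis and raising protease inhibitors such as TIMP-3. The four-week lag and the flat cells on your control cartilage both fit. Strong safranin O doesn't argue against it, because it reports bulk proteoglycan and can miss surface damage.

Erosion and colonization don't always go together, so check your existing vertical sections. Grade the articular surface blind from 0 (smooth) to 3 (lost), against fresh cartilage, and count insert cells in the same section. Compare counts overall and, where grades overlap, at similar erosion. Eroded controls and smooth, bare treated cartilage suggest reduced release, without ruling out attraction by TGF-β1. Staining for collagenase-cleaved collagen should show more at the control surfaces if I'm right.

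Less likely, cells do emerge under TGF-β1 but then divide slowly or attach poorly to cellulose, which is not very adhesive. Cells piled up beside the insert suggest failed attachment or migration. You can also seed isolated chondrocytes onto cellulose with and without TGF-β1, then check attachment at one day and EdU labeling at three. Poor attachment calls for a fibronectin or collagen coating, and slow division for lower or later dosing.

Next time, I'd try adding TGF-β1 later, though that may cost some surface integrity. Within each cow, compare serum alone, continuous TGF-β1, and about 10 ng/mL started at week five or six, once outgrowth is established. Add a continuous TGF-β1 group whose rings get a brief collagenase treatment before assembly, starting around 0.1% for 10 to 15 minutes and washing thoroughly. Rescue in that group would support matrix confinement. Harvest at four, six and eight weeks, scoring erosion alongside cells, and fall back on preseeding if you simply need populated inserts.

Before calling the controls a success, stain for collagens I and II and count cells inside the inserts separately. That continuous layer may well be fibroblast-like overgrowth, and if your cellulose is the dense bacterial kind, cells will need larger pores to get in.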